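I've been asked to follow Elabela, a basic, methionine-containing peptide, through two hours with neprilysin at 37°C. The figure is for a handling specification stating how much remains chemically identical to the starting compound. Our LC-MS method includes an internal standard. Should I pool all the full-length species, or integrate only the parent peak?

A single peak represents a single form, and a measurement that specific undercounts whenever other forms belong in the answer. Primers for one version of a cattle mycoplasma's gene likewise miss resistance-associated mutations in a second version.

In a cleavage assay this would matter. Oxidized Elabela is uncut and can approach half the total, so I'd add its ions, without trusting an enzyme-free control to reproduce the oxidation.

But does the overlooked form belong in my total? The specification says chemically identical. A molecule that has gained oxygen fails that definition just as a fragment does, and pooling would overstate what survives. I'll integrate the parent alone, divide by the internal standard, and report each ratio as a percentage of time zero.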